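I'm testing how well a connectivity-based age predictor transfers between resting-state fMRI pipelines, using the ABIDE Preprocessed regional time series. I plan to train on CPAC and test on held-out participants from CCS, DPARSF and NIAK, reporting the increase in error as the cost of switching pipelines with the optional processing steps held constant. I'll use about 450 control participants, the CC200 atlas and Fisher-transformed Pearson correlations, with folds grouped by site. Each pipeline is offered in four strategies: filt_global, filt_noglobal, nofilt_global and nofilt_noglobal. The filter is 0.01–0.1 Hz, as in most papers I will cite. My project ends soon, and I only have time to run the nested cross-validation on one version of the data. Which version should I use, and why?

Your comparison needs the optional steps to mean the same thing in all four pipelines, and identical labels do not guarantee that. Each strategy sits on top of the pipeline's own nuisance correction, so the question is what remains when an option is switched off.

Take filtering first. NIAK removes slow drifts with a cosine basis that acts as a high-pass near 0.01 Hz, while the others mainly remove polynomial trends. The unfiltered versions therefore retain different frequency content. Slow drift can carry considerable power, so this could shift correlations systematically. A common band-pass would reduce that difference, but do the files labelled as filtered really share one? Each pipeline produced its own, so the filter could differ in shape, be misconfigured or not have run. Any such mismatch would be counted as the cost of switching, and you have no second run to untangle it.

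The labels cannot tell us whether that happened. Testing of this release, though limited, indicates that NIAK's filtered series are the same as its unfiltered ones, while the other three really are band-passed. Subtracting the two variants for a few participants would reveal this in minutes.

You can get a common band without trusting the labels, because filtering regional time series yourself is cheap. Global signal regression is a secondary choice, but it also depends on each pipeline's implementation, so leaving it off is simplest.

I would use nofilt_noglobal and apply one identical 0.01 to 0.1 Hz filter to all four pipelines, using each site's repetition time, before computing correlations. Inspect a few of the resulting spectra, and score the same held-out participants in every pipeline. I am confident this holds the optional filtering constant while keeping the band used in the work you cite.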